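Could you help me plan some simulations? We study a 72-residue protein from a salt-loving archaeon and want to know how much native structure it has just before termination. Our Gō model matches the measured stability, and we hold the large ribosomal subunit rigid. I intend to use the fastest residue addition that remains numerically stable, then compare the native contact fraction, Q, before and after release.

Choose the pace by convergence of Q, since numerical stability does not ensure that the chain has time to slide down the tunnel. A backlog of residues could exaggerate the very structure you want to measure.

Grow about 40 independent chains at your proposed pace and another 40 ten times more slowly. Check whether mean Q agrees within error at all lengths, and keep slowing until it does. The backlog explanation remains tentative, so if haste adds contacts, stop elongation midway and see whether they relax away.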